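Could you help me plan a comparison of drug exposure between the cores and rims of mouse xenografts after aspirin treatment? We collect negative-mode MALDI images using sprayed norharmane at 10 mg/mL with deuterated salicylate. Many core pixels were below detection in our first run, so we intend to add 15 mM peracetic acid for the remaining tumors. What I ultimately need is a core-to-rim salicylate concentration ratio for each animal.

Salicylate signal in norharmane improves only near 5 mM peracetic acid and drops below plain matrix by 10 mM, so your recipe would probably erase more core pixels. First spray 0, 2, 3.5, 5 and 7 mM over triplicate salicylate spots on untreated tumor, since the precise optimum is uncertain and wide steps can miss it. Select for reproducibly higher m/z 137.02 intensity and fine, even crystals on tissue, settling ties downward. Ignore the deuterated ratio while selecting, because it hides enhancement. Afterward, calibrate that ratio on tumor and divide core concentration by rim concentration.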